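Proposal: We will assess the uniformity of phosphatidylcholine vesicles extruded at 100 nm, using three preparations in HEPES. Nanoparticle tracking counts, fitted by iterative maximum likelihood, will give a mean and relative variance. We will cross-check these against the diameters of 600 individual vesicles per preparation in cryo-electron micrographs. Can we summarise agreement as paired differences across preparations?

Review: Paired differences would inherit any bias introduced in making two techniques comparable, and replication would not remove it. Such a bias can arise when one data set is reweighted in a way that diminishes its extremes. Converting tracking counts to thin-shell intensities for comparison with 90° light scattering is an example. Probably through loss of the tails, relative variance ends up about 40% below the polydispersity index.

That requires a size-dependent weight, and your analysis contains none. Tracking and microscopy both count particles, so you are already comparing number-weighted distributions.

Go ahead as proposed. For each preparation, calculate the mean and the variance over squared mean from each method's counts, and subtract one method's values from the other's. Report the three differences for each quantity with their average, treating the preparation as the replicate.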